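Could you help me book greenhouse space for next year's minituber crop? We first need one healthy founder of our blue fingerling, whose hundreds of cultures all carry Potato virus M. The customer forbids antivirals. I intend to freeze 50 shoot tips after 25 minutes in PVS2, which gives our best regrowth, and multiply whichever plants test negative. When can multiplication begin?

First lengthen the PVS2 exposure until only about 3–5% of frozen tips form shoots, piloting 120, 135 and 150 minutes at 22°C. Your present timing probably preserves infected cells, leaving you no founder. Shorter or moderately longer soaks are unlikely to help, and freezing remains essential. Expect very roughly one clean plant per 60 tips, so freeze well over 180. Book multiplication for at least six months after the main freeze, allowing for RT-qPCR at three months and again after three greenhouse months. The evidence is thin, so keep the booking provisional until that retest.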